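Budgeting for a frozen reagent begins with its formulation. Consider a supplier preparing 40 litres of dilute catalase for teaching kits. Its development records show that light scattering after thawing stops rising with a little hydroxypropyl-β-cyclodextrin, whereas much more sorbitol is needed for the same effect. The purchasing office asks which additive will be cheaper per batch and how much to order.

The usual calculation prices the dose that flattens the trace, but that dose may only stop already precipitated enzyme from forming larger clumps. Low doses sometimes protect, yet the real requirement can be tens of times higher, and the additives may swap places. Before costing, freeze each at doses extending to tens or hundreds of millimolar, thaw, and centrifuge. Find the lowest concentration at which 1 − A/A₀ reaches zero, with A the supernatant's protein absorbance and A₀ the never-frozen value. Multiply that molarity by batch volume and molar mass, then compare prices.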